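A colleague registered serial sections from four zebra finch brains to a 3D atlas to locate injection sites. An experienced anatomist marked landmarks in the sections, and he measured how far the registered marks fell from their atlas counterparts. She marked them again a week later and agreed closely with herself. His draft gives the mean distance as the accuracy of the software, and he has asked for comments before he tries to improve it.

The draft attributes to the software a distance that also contains the anatomist's error, which can be several times the registration error. Her agreement with herself does not settle this, because she could choose the same wrong section twice.

Before tuning anything, he should give both her and the software a stack whose mapping is known. He can reslice the finch atlas at his usual oblique angle and spacing, apply random shifts, rotations and warps from his real registrations, alter the contrast, and save the transforms. He then registers it with unchanged settings while she marks the unregistered slices blind, choosing sections herself.

Call the true mapping G, the estimate T, an atlas landmark a, its true section position s and her mark h. The paper should show annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| beside each bird's distances, labelled as combined. If those distances resemble her error, they probably cannot reveal further improvement. The simulated algorithm error will be optimistic, since the slices are untorn and share the atlas's anatomy.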